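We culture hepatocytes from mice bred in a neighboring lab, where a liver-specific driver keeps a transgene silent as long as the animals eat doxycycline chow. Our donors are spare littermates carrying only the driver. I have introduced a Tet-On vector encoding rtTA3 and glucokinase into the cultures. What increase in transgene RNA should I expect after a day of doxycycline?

Expect high starting expression and probably little increase. That driver sounds like tTA, which activates your vector's promoter without doxycycline. Treatment just substitutes rtTA3, so the usual 10- to 100-fold estimate is unsafe.

Confirm the driver's identity in the breeding records. Because I am reasoning from mechanism, and driver activity may change in culture, also test vector-free hepatocytes with a Tet-responsive reporter lacking rtTA. Strong signal that doxycycline suppresses indicates active tTA. If you see that, use driver-negative littermates, where normal Tet-On behavior should apply.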